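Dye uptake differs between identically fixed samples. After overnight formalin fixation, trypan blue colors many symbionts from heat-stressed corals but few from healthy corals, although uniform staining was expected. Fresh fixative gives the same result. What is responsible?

Most likely, the dye is showing which symbionts were already dead when you fixed them. Formalin kills by cross-linking proteins, but Symbiodiniaceae fixed alive in 10% formalin can go on excluding trypan blue during brief staining, perhaps because of their cellulosic wall and layered membranes. Cells already killed by heat let it in. Alternatively, stressed cells may have been intact but fragile, and become leaky during homogenization or fixation.

To distinguish these, split one fresh suspension from each group and stain three ways, each with 0.16% trypan blue for five minutes:

- Stain one portion unfixed. If the blue fraction matches the fixed result, the damage was already present.
- Fix one portion overnight as usual. Extra staining in the stressed group alone means that fixation is exaggerating the difference.
- Heat one portion at about 80°C for 10 minutes, then fix it. Nearly all cells should stain, confirming that the dye can enter and be seen against the brown pigment.

Pale cells also show blue more readily, so if heated healthy cells look only muddy, pigment masking is contributing. SYTOX Green on unfixed cells avoids that problem.

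If these checks pass, report the blue fraction of your existing samples as dead at fixation. The signal may not survive long storage, so keep fixed controls for as long as the samples. For uniform staining, permeabilize a separate aliquot after fixation, starting with 70% ethanol for 15 to 30 minutes. For density, simply count blue and unstained cells together.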